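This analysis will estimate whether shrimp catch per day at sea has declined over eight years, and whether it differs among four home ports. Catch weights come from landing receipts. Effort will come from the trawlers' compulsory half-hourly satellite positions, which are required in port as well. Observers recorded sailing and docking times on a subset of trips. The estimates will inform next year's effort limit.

A quick calculation from port polygons would understate catch rates wherever unrecorded calls turn dock time into effort. Something like one trip in eight may lack an in-port position at either its start or end, and changing transmission reliability could mimic a stock trend. Excluding flagged trips would leave their effort unmeasured.

We will therefore rebuild trips before calculating rates.

1. We will remove positions implying over 14 knots and tabulate gaps by port and year.
2. We will calculate spare time = gap − (d1 + d2)/v from the port distances bracketing each gap and transit speed. An inbound disappearance, an outbound reappearance and enough time to stop will define a call, with thresholds tuned per port.
3. Receipts matched by vessel, dates and area will corroborate calls, provided the port was reachable.
4. We will extend trips to the dock using distance divided by speed for small port zones, or mean gap-free transit times, by port and direction, for large ones.

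Because thresholds are local, we will check durations against observers before dividing catch by days.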